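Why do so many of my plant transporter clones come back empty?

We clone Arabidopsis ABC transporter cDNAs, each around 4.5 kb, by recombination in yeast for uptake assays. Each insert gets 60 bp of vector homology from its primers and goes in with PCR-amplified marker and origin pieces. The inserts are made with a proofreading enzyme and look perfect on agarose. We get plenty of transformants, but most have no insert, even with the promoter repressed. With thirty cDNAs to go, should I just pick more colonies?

Best answer: First find out whether the inserts really carry the homology you ordered. A 4.5 kb product missing an entire overlap migrates almost exactly like a complete one. The vector pieces can circularize without it, probably by end joining, and still give a colony.

Dilute each purified fragment and use it as template with roughly 20-base primers matching its extreme tips. Leave the cloning primers out, since their tails would restore lost sequence and hide the fault. Run a water blank, plus a confirmed clone as a positive control.

A band from the clone but none from the insert points to incomplete ends. No band from either means the assay needs work. An insert band tells you only that some copies are whole.

For a failing insert, return to the cDNA template and switch polymerase. PrimeSTAR GXL is a sensible start, and a somewhat higher error rate is acceptable because you will sequence the final clones. Once it passes, transform about 50 fmol of each piece.

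Support for this fix is narrow and the mechanism is unsettled, so confirm by junction PCR that it helps one construct before remaking all thirty.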